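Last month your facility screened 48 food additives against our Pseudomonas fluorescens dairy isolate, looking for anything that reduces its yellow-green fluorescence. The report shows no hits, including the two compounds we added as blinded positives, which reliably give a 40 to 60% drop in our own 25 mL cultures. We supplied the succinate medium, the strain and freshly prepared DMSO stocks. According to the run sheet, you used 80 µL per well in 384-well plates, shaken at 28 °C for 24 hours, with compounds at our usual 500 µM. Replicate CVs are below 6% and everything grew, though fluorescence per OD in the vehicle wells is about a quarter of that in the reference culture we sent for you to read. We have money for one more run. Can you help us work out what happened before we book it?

Most likely, our plate conditions left the cultures short of oxygen. At 80 µL, a 384-well plate holds a deep, narrow column that barely mixes on an ordinary shaker, and production of pyoverdine, the fluorescent pigment, can fall while growth continues. The vehicle wells were already down about 75%, so there may have been little left to inhibit. Since both positives failed, please treat the screen as uninformative for all 48 additives. The low CVs show only that the wells behaved alike.

Two other causes are worth checking. Trace iron from our plates or dispensing equipment could have repressed production, which would call for different plates or disposable tips. Alternatively, 24 hours may have been too early in this format, which a later reading would fix. A dosing error or compound loss to plastic alone wouldn't explain the dim controls, though we should verify the transfer records and final DMSO concentration.

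Before you book, I suggest a small pilot with only vehicle and your two positives, all from one inoculum and medium batch. We should compare your 25 mL cultures with the original conditions, 100 µL in 96-well plates (about 800 rpm, 3 mm orbit), and 500 µL in 24-well plates (about 250 rpm, 25 mm orbit), using breathable seals and humidity for the new formats. One extra flask should contain medium passed through our dispenser and plates. At 24 and 40 hours, we would read all supernatants in one plate, diluted in pH 7 buffer, because succinate cultures turn alkaline and pH affects fluorescence. Recovery in the larger wells would support aeration or mixing, a pale extra flask would implicate contamination, and late recovery would indicate timing.

Commit the remaining money only when vehicle fluorescence approaches your reference and both positives give their usual 40 to 60% drop. Triplicates would fit on three 96-well plates with positives on each, plus a plate of cell-free compound blanks. If no plate format passes, grow 5 mL cultures in 50 mL Erlenmeyer flasks at about 180 rpm (or vented 50 mL tubes, if your positives work in them) and send us the supernatants to read. Either way, retest all 48, because a flat screen can't tell us which will respond.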